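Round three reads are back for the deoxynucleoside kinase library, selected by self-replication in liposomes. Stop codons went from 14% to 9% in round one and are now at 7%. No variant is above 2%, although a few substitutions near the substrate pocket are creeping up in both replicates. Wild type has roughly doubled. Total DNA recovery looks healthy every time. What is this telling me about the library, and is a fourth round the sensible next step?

Your library looks mostly neutral or impaired, with a few possible improvements, and the selection is probably separating dead from active better than good from best. I'd run a fourth round, but with tighter conditions. Having nothing above 2% is unremarkable in a diverse library, and the reproducible pocket substitutions are encouraging.

1. Check the stops by position first. Those near the C terminus may retain activity, whereas persistent early stops suggest hitchhiking, cross-feeding or background recovery, which healthy DNA yields can conceal.

2. Reduce loading to about 0.1 to 0.3 templates per liposome, so inactive genes rarely share an active enzyme. Keep DNase outside and minimize recovery PCR cycles.

3. Check for cross-feeding, since nucleotides may leak and rescue dead variants even at low loading. Prepare wild-type and inactive liposomes separately, then incubate them alone and mixed 1:1. If template-specific qPCR shows more inactive amplification in the mixture, try about 30 mol% cholesterol to lower permeability, and retest.

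4. Increase the pressure, since replication may saturate at wild-type activity. Lower the deoxynucleoside concentration or shorten incubation until wild type gives roughly a quarter of its present amplification.

5. Test those conditions with premixed wild-type and inactive templates. I'd want about tenfold enrichment before committing the library. If it stays weak, look for residual nucleotide exchange between vesicles or contaminating dNTP.

Meanwhile, rank substitutions by enrichment relative to wild type across rounds, and assay the best five to ten individually. If they beat wild type, recombine them. If they don't, and the stricter round reveals nothing new, rediversify around the pocket. Save some round three DNA so you can return to it.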